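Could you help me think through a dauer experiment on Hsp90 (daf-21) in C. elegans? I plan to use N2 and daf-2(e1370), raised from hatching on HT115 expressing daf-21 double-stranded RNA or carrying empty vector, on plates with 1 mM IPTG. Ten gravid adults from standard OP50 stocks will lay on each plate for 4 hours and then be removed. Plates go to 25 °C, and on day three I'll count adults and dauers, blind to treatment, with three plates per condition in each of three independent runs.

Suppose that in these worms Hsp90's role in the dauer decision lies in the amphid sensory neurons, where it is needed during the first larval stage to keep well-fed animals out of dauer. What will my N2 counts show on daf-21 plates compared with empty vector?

Let's follow the double-stranded RNA from the plate to the cells that matter. The larva eats it, the gut takes it up, and it spreads to tissues that import it through SID-1. Most neurons, including amphid neurons, express little SID-1 and respond poorly to feeding RNAi in N2. To get dauers we would need to push an abundant protein below its functional threshold in some of the least accessible cells, so this is a large obstacle.

Now we add the clock. The mothers grew on OP50 and spend only four hours on the plates, so the embryos receive normal maternal Hsp90 and little or no RNAi trigger. Knockdown effectively starts with the first meal, and existing protein then has to decay or be diluted. Yet we need it gone during L1, which lasts roughly half a day at 25 °C. Even a responsive tissue might be depleted too late.

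Could the other observations warn us? The daf-2(e1370) animals should be nearly all dauers on empty vector at 25 °C, which shows that we can induce and recognise dauers but says nothing about neuronal knockdown. Meanwhile, Hsp90 will fall in the gut and other responsive tissues, so sick or sterile worms may persuade us that the RNAi worked everywhere.

So we should expect essentially no N2 dauers on either daf-21 or empty-vector plates, even though the neuronal role is real. Most daf-21 animals should become adults, possibly small, delayed or sterile, and any arrested larvae should be distinguished from dauers with 1% SDS. To test the idea, we would use a strain expressing SID-1 in neurons, ideally in a sid-1 mutant background to spare the germline, start feeding in the mothers, and verify neuronal silencing with a reporter. The dauer-constitutive daf-21(p673) allele, with amphid-specific rescue, would give us an independent test.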